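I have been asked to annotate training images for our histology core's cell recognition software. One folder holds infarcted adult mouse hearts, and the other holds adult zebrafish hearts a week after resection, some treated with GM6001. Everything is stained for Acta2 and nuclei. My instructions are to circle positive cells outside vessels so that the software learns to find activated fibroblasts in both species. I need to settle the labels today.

Acta2 is reasonable for the mice, but I cannot carry that label across. After resection, fish fibroblasts induce postnb and fn1a/b with no detectable acta2 increase, and GM6001's additional Acta2+ cells lack the col1a2 fibroblast reporter. I would be training in both misses and false hits.

I'll tag those fish cells "Acta2+, identity undetermined", avoiding "myofibroblast-like". For real examples, I need images showing postnb or fn1a/b in reporter-positive, nonendothelial cells. Since the evidence involves just one reporter, I'll also check what fraction of nonvascular Acta2+ cells carries a second fibroblast marker.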